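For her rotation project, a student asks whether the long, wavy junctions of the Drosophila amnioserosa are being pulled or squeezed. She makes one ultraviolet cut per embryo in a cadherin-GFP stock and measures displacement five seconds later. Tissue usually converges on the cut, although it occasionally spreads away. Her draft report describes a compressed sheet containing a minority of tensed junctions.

Question 1: Why do her movies not establish that tensed minority?

Answer: The cells are thin and overlap, so a nucleus often sits beneath a junction, unseen in the cadherin channel. Striking it is associated with outward movement in this otherwise inward-moving tissue. She should call the spreading cases unexplained and possibly artefactual.

Question 2: How should she repeat the experiment?

Answer: She should add histone-RFP and collect a stack through the nuclei immediately before each shot. She should aim where no cell's nucleus lies underneath, leaving a margin based on the damage seen in pilot cuts. She should then image the nuclei again, score hits without knowing which way the tissue moved, and report those cuts separately.

Question 3: What would justify considering local tension?

Answer: Outward movement would have to persist when nuclei are spared. The association with hits comes from one tissue and has no established mechanism, so she should also aim some shots over nuclei and tabulate direction against damage. If only hits spread outward, her tensed minority has no support.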